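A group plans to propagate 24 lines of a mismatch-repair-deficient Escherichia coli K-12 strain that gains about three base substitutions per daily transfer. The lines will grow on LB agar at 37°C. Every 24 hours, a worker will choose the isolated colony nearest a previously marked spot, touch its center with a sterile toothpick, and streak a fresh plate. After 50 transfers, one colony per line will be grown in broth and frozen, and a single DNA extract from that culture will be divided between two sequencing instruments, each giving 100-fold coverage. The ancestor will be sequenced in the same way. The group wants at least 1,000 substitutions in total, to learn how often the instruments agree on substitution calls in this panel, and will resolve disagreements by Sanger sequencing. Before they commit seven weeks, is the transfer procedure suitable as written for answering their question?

Twenty-four lines, each gaining about three substitutions at each of 50 transfers, should yield roughly 3,600 substitutions. The rate would have to fall below a third of its stated value for the panel to miss 1,000. Losing a few lines, or accidentally streaking one in place of another, would leave most of that margin intact.

Selection during colony growth will remove some mutations, since a badly impaired cell may never form a visible colony. Choosing the colony nearest a mark keeps the worker from favoring large ones, however, and most substitutions have effects too small to matter over one day's growth. The remaining bias would deserve attention in a precise estimate of mutation rate. Here the mutations only have to exist so that two instruments can read them.

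Could mixed populations create false disagreements? A toothpick collects many cells, but streaking to isolated colonies ordinarily returns each line to a single founder, whose substitutions are shared by all its descendants. Mutations arising in the final colony or the broth will mostly be rare in the extract. An occasional early one could sit near a calling threshold and be reported by only one instrument, and Sanger sequencing might struggle to settle it. Such sites should be few beside the roughly 150 fixed substitutions per line, and at 100-fold coverage their intermediate read fractions will identify them. Because both instruments receive the same extract, differences between cultures cannot be mistaken for differences between machines. Sequencing the ancestor also keeps preexisting variants from being counted 24 times.

Mismatch repair deficiency produces mainly transitions, so the agreement measured will say less about transversions or other genomes. A substitution missed by both instruments will also escape the Sanger check. Both points would limit a claim about general accuracy, but the group is asking only about agreement within this panel.

The transfer procedure is very likely to supply ample, suitable material for that comparison, and the group should proceed with it as written.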